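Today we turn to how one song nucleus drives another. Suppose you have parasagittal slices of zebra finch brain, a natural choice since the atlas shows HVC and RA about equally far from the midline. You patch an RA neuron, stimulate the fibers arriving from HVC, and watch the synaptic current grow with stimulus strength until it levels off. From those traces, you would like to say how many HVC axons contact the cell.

An electrically evoked current reports only the axons that run unbroken from the electrode to your cell. The atlas tells you where those axons begin and end, but they need not stay in that plane along the way. A straight fiber misaligned by θ passes through a slice of thickness t within t/tan θ. For 300 µm and 26°, that is roughly 600 µm, well short of your electrode. The survivors still give a convincing plateau, so nothing warns you.

The step that matters most therefore comes before you record. Put a ramp of about 26° on the vibratome stage. Split the brain at the midline and glue each half dorsal side down, which I take to mean medial face on the slope, dorsal edge downhill. Cut at 300 µm, and keep the slice with the most incoming fibers and the most RA, over 600 µm across.

The support for this angle is thin, just one laboratory's unquantified observation, so let the maximal current judge it. In pilot birds, cut one half flat and one tilted. If the maximum rises while single-fiber currents stay similar, you have saved axons. If it does not, check the tilt direction and try nearby angles. Then keep your geometry constant, since uneven preservation can look like pruning.

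Now hold the cell at −70 mV with fast inhibition blocked. Stimulate about 1 mm dorsal to RA, ideally choosing the most effective pair on an electrode array. At an intensity giving 25–75% failures, average the successes to get the single-fiber current. Then raise the intensity until tripling it adds nothing.

Divide each cell's maximum by the mean single-fiber current for that age. As a check, average the within-cell ratios of single-fiber to maximal current and take the inverse. Both estimates assume linear summation, and both remain lower bounds.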